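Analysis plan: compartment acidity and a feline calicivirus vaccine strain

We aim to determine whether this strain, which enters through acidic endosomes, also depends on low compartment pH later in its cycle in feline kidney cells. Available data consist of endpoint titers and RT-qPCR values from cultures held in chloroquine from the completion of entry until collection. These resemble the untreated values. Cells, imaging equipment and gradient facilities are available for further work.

The primary comparison will be between chloroquine started just after entry and the same concentration started halfway through exponential growth. Early, sustained exposure can leave output intact even where later introduction greatly reduces it, so the existing data cannot exclude a requirement. This pattern has little documentation and may not extend to caliciviruses.

Scheduling will follow our own synchronized, single-cycle curve. Independent cultures will first receive drug after entry, ahead of the exponential phase, at its center, at its close and during the plateau. Starts near that phase will be less than one sixth of a cycle apart. Each will have a control with an equivalent medium replacement, and collection will be simultaneous.

The effect at each start will be expressed as log10(treated/control), separately for titer and RNA. We will not pool start times, which could dilute a brief effect. Samples taken at dosing will separate arrested accumulation from loss of existing material.

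Entry will be assessed on its own through cold binding, a short warm incubation with drug, and washout.

Any sensitive period will be characterized using capsid gradients, gels of capsid protein processing and staining for double-stranded RNA. Viral translation measurements and a replication inhibitor control will precede any claim about assembly, because reduced synthesis also depletes new capsids.

Attribution to acidity will require a repeat series with bafilomycin and vesicle pH readings under both sustained and newly begun exposure. Recovery of acidity in the sustained group alone would suggest that cells compensate. Injury from an abrupt pH shift remains another possibility.

Greater inhibition after a later start will be reported as a drug-sensitive window. We will describe post-entry acidification as unnecessary only if all starts leave yield unaffected and neutralization is confirmed. If yields are normal but neutralization is unconfirmed, we will report the question as unresolved.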